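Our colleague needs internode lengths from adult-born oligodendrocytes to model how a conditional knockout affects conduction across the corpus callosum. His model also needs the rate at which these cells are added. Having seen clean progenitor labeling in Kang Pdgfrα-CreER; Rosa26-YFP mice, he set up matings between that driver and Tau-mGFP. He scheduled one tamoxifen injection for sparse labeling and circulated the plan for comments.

Both model inputs require identifiable new cells, which this cross may not provide. Kang combined with Tau-mGFP can light up tissue broadly and apparently nonspecifically, and his single injection is no safeguard. He should measure internodes using the less efficient Rivers Pdgfrα-CreERT2, which marks some progenitors along with their progeny. As the problem is not widely documented, he should first examine day 7 and day 30 sections for separable cells. Partial deletion could understate any change in cell addition, so that input needs confirmation from EdU-positive, CC1-positive densities in Kang animals lacking Tau-mGFP.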